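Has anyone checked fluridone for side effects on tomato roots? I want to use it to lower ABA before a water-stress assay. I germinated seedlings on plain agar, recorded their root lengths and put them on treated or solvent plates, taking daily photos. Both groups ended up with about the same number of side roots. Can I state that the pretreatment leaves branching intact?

You cannot tell from totals. In Arabidopsis, this treatment increases side root number on previously formed root and cuts it on later growth, so the sum can conceal both. I cannot promise that tomato shares the pattern or its timing, but your photos let you check. Use each recorded starting length to divide the root into old and new sections. Count and measure both, day by day, against the corresponding control sections. Keep the old section in the analysis, because any induction should appear there. Claim intact branching only if both match.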